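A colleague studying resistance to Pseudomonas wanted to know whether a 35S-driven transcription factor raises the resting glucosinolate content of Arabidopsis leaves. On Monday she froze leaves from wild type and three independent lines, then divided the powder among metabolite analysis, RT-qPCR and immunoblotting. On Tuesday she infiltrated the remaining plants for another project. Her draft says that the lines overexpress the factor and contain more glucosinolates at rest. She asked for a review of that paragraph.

The mention of 35S lines and Pseudomonas makes it worth checking the order of events. Trouble arises when expression in healthy leaves is used to explain something measured in infected ones. In the day or so after infiltration, transgene output can weaken, remain unchanged or strengthen, and the native gene may be induced enough to close the transcript gap. Experience differs between laboratories without a known explanation. Anyone studying that stage should check their own construct in infected tissue, beside infected wild type, at the times of interest.

Her leaves were frozen on Monday, and the bacteria arrived on Tuesday. The infiltration could not have affected the samples. Expression and glucosinolates were also measured in the same powder, so her expression data describe exactly the tissue that her claim concerns.

The review can therefore follow the ordinary steps.

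1. Confirm that all genotypes were grown together and that leaves of similar age were cut at the same time of day.
2. Check that the replicates are separate plants or separate pools, with repeated wells averaged within each sample.
3. Check that the primers detect both native and introduced transcripts, and that the reference genes are steady across genotypes.
4. Divide each line's normalised transcript level by the untreated wild-type level, and see whether an unsaturated, evenly loaded blot supports an increase in protein.
5. Compare glucosinolates per unit of tissue mass with wild type, showing each line separately with its uncertainty. Agreement among independent lines makes an insertion-site effect unlikely.

If these routine points are in order, the paragraph can stand as written. Untreated wild type is the correct comparison for a statement about resting leaves, and she needs no further harvest.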